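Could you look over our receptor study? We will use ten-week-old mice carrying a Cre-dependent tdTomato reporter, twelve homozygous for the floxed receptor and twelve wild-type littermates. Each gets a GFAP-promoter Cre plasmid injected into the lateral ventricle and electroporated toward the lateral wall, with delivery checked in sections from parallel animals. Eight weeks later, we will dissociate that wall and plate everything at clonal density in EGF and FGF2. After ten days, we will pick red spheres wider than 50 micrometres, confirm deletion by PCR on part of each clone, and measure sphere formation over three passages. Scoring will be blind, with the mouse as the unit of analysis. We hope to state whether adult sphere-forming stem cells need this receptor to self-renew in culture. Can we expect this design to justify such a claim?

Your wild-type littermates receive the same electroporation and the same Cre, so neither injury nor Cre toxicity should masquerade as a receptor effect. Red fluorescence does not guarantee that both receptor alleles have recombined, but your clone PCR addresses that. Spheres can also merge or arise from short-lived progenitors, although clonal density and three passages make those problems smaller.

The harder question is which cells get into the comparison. Your sections can show that cells took up the plasmid, but not that those cells can found spheres. Experimental data from adult mice, though still sparse, indicate that they almost never do, which the choice of promoter would not lead anyone to predict. Most of the labelled cells lie in the ependymal layer, so the delivery route probably selects the wrong population. They yield a few new neurons in the animal, but in the dish they stop at about five to ten cells and are lost on passaging. Waiting eight weeks does not change this. Your likely outcome is a normal crop of unlabelled spheres, with essentially no red clones even from the controls.

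I would therefore not rest the claim on this design. Replace electroporation with tamoxifen induction of GFAP-CreERT2 in both genotypes, which does label sphere-forming cells, along with some deeper astrocytes. Start with about three control animals, scoring only red spheres that pass your size threshold and can be passaged, and use their yield to decide how many mice the main experiment needs.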